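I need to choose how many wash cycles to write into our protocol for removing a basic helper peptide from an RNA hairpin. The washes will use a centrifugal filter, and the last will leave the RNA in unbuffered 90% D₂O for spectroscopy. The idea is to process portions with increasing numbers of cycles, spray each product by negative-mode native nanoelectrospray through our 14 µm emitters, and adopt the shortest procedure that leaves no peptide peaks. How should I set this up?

My endpoint has to be something other than a peptide-free negative spectrum in heavy water. With wide emitters and no buffer, 90% D₂O makes a peptide/RNA mixture look like RNA alone even when the peptide is abundant. I could end up approving a single wash, and every later batch would inherit the contamination.

I'll therefore follow the peptide in positive mode. An unwashed portion will show me where its peaks fall, and I'll search for those peaks after each number of cycles.

If anyone wants to keep the negative-mode check, I'll make up the unwashed mixture in both H₂O and 90% D₂O, holding concentration, emitter size and tuning constant and leaving both unbuffered. Partial deuteration costs some peak height by spreading the isotopes. A drop well past that tells me the solvent is hiding peptide, because neither tube has been washed.

The negative D₂O spectrum is still handy for seeing RNA that the peptide would otherwise mask. The cycle count I put in the protocol will come from the positive-mode series.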